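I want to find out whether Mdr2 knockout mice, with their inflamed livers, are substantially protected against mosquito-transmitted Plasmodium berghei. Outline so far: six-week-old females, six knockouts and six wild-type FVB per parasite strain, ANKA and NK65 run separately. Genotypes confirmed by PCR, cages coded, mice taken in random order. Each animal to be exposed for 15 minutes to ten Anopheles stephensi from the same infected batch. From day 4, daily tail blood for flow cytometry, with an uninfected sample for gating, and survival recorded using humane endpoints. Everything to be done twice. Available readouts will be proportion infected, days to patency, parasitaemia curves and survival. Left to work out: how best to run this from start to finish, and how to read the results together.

The main interpretive risk is that blood readouts reflect liver infection only indirectly. Ten infected mosquitoes should infect nearly every control, and a few successful liver schizonts suffice to establish parasitaemia. A knockout could therefore lose 90% of its liver parasites and still become infected. Timing recovers that information, because early blood stages multiply roughly tenfold daily, so each day's delay suggests about tenfold fewer parasites leaving the liver.

Bite delivery also varies, but differences of a few fold shift patency by only a fraction of a day, and random order with a shared batch makes a consistent genotype bias unlikely. Finally, cholestatic disease could alter red cells or blood-stage growth. A sizeable effect would show up as a different growth slope, so the planned curves largely address it.

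The design can go ahead. Use knockouts on the matching FVB background, confirm salivary gland infection in the batch, and anaesthetize and warm all mice alike, recording how many mosquitoes feed. Begin bleeding on day 3 if possible, since controls may already be positive on day 4. Use fluorescent parasites or a stain that separates infected cells from reticulocytes, check uninfected blood of both genotypes, and fix the patency threshold beforehand. Confirm first positives by smear, follow negative animals to about day 21, and apply identical humane endpoints. Analyse each strain separately, accounting for experiment and treating mice that stay negative as censored.

Fewer infected knockouts, or a delay of a day or more followed by parallel curves, would indicate substantial protection before the blood stage, most plausibly in the liver. Liver parasite 18S RNA at about 44 hours would confirm the site. Equal patency with slower growth would point to a blood-stage effect, testable by challenge with infected blood. Longer survival alone would suggest altered disease course, while matching patency and curves in both repeats would argue against substantial protection.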